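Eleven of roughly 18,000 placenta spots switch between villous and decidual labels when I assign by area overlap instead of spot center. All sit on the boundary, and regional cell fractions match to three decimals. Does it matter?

No, it doesn't matter. Eleven spots are about 0.06% of your data, and spots straddling the boundary are exactly where the two rules should disagree. Your matching regional fractions show that the choice has no practical effect.

Keep whichever rule you originally planned and apply it to every section. Spot center is simple and easy to reproduce. One sentence in the methods will cover it: "Assignment by area overlap changed 11 of approximately 18,000 labels and left regional cell fractions unchanged to three decimal places."

If you later study the maternal-fetal interface itself, treat the boundary spots as their own band, since they can contain both tissues.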